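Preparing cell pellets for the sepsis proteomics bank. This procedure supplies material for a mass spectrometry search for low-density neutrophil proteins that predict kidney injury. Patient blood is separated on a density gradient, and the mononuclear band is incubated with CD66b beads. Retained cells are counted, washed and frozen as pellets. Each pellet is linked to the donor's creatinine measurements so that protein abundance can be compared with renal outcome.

1. Before freezing anything, stain aliquots taken before and after selection for CD66b, CD14, CD15, CD11b, CD33, HLA-DR and viability. Septic blood can contain monocytic cells with enough CD66b to be captured, and a pellet cannot be gated later.
2. Examine CD14 versus CD66b on live single cells, leaving monocytes in the scatter gate and setting boundaries with fluorescence-minus-one controls. A CD66b histogram alone counts both lineages as pure product.
3. Log the granulocytic (CD66b-high CD14⁻) and monocytic (CD66b-low CD14⁺) shares. Use CD15 only for corroboration, as it may resolve them poorly in sepsis.
4. For neutrophil-specific discovery, sort the CD66b-high CD14⁻ population before pelleting. Otherwise, an apparent biomarker may merely reflect more monocytic cells in sicker donors.
5. Catalog unsorted pellets as "CD66b⁺ cells enriched from mononuclear cells," with both shares, so analysts can adjust for composition. Flag older, unstained pellets as possible mixtures.
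6. Do not apply a standard correction factor. Evidence for this mixture is sparse and its typical size is unsettled, so each donor needs a measurement.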